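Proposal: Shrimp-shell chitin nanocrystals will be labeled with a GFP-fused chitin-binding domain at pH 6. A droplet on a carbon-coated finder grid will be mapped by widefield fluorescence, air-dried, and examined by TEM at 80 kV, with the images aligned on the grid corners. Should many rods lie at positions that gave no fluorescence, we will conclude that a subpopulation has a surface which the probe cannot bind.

Review: This conclusion assumes that each rod keeps its address while the liquid around it evaporates. Unattached particles seldom do. Currents and the retreating water edge carry them different distances and press them together, and aligning the support cannot undo movement across it.

A well-labeled rod could therefore come to rest in a place that was dark, and be counted as unlabeled. The error would inflate the very subpopulation you propose, and could create it from nothing. Bright positions with no rod beneath them would be a warning sign.

Cellulose nanocrystals do shift and clump in this sequence, and drying them beforehand sacrifices much of the GFP signal. Depositing them in 1% gelatin keeps them separate, fluorescent and stationary without hiding them in TEM. I suspect that chitin needs the same treatment, but that must be tested.

Please add a pilot in which labeled rods at 0.002 mg/mL are mixed 1:1 by mass with 2% gelatin, warmed to 45 °C for 15 minutes, and cooled. Settle 5 µL for 2 minutes, blot, map promptly, and dry for TEM with no rinse or stain. Check that your probe tolerates the warming. Before interpreting any dark rod, show that neighboring spots form the same pattern in both images, and establish how reliably a single labeled rod is detected.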